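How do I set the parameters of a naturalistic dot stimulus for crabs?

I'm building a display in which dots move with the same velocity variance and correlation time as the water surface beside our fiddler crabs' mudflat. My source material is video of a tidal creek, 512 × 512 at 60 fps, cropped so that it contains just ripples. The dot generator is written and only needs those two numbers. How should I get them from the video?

Both numbers depend on clean trajectories. A default Kanade-Lucas-Tomasi tracker can skip between similar-looking ripples, raising the variance and weakening the correlations, so your crabs would end up watching tracking errors. Smaller patches are even easier to confuse.

**Use a window near 129 × 129, one pyramid level and an 8-pixel forward-backward tolerance.** The wide patch matches many ripples together, and the single level restricts distant matches. A strict tolerance such as 0.25 pixels can throw out most water tracks.

Start minimum-eigenvalue points on many frames and follow them 32 frames each way. Difference the positions, then subtract the grand mean velocity to get u. Avoid per-track means, which push long-lag correlations negative. For each axis, the variance is ⟨u²⟩. If ⟨u(t)u(t+τ)⟩/⟨u²⟩ decays roughly exponentially, take its 1/e lag as the correlation time.

The settings are only informally tuned, so compare 31-, 65- and 129-pixel windows for visible skips, velocity spikes and track survival first. Your dots will reproduce spatially smoothed image motion, probably with somewhat low variance because failed tracks are excluded.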